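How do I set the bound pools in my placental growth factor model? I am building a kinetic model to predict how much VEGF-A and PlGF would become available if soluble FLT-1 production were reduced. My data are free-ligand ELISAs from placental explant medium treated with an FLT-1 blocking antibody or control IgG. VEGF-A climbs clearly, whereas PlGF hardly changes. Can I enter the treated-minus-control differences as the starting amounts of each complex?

Those starting values could make your model predict almost no PlGF benefit even if the receptor holds a great deal of it. Neglecting turnover, your difference equals the pool times the fraction displaced. You would be setting that fraction to one for both ligands, although a blocker can remove one and spare another at an overlapping site.

Measure the fractions before fitting. Preincubate blocked, FLT-1-coated wells with each ligand at 2 ng/ml for two hours at room temperature. Only then introduce antibody or isotype, bracketing your explant dose, for about six hours with ligand unchanged. Include ligand-only wells. Wash, detect bound ligand within the unsaturated range, subtract background, and take 1 − (antibody signal / isotype signal). Verify too that your ELISAs tolerate the antibody and lose signal with excess receptor.

If PlGF is not displaced, your data leave its pool unconstrained. Get that parameter by measuring complexes or using a validated displacer. Even with good displacement, avoid treating the plate fraction as an exact correction, since its transfer to biological samples is untested.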